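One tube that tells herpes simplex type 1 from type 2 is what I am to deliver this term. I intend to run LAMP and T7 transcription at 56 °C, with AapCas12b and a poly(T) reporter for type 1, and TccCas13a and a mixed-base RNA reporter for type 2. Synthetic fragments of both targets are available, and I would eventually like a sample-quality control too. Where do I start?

I should first run the full mixture with only type 1 target, beside type 2 alone and a blank. Activated AapCas12b can cut mixed-base RNA, although not every lab sees false positives from it. If the channels stay separate, I'll keep them. If type 1 lights the RNA channel even after I drop Cas13a, I'll detect type 2 with HheCas13a and poly(U), which AapCas12b spares, and verify that it signals in one pot. In that layout I'll reserve TccCas13a for the quality control and read it only when type 1 is negative.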